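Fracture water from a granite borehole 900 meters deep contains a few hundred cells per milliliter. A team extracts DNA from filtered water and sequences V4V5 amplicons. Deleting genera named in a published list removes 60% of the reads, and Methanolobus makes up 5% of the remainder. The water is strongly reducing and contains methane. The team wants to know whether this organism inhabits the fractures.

Let c be the fraction of reads introduced by sampling and processing. If a variant forms a share s of native reads and b of introduced reads, its observed share is p = (1 − c)s + cb. With few cells, c can be large.

Deleting a fraction f of all reads raises a surviving variant's share to p/(1 − f). Here, 5% therefore began as 2%, and all of that could be cb.

Trusting the survivor amounts to assuming b = 0. Yet methanogens can occur in extraction blanks, and lists omit them because the underlying surveys concentrated on bacteria. Reducing water makes s > 0 plausible but says nothing about b.

Since no dependable typical value of b exists, the team must look for the variant directly. They should sequence field, drilling-water, extraction, and no-template controls with the same archaea-detecting primers, even without visible product. They should then compare unfiltered counts and prevalence at single-nucleotide resolution, checking overlaps for leakage from samples. Recurrence in water with absence from controls supports probable residence, whereas comparable representation indicates possible contamination.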